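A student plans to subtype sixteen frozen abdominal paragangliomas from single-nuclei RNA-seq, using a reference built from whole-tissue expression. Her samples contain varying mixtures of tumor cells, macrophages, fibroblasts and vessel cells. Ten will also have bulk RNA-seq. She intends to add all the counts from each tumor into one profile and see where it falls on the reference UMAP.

**What could mislead her?**
All-nuclei profiles generally cluster with matched bulk, but normal nuclei sometimes shift them away. Restricting the sum to neoplastic nuclei recovers the match, even against a whole-tissue reference.

**How should she choose a profile?**
Findings aren't uniform across labs, so she should make both, compare their subtype calls and correlations with her ten bulk samples, and take the better match. If they tie, either will do.

**What about the other six tumors?**
She should accept calls shared by both profiles and label disagreements uncertain.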